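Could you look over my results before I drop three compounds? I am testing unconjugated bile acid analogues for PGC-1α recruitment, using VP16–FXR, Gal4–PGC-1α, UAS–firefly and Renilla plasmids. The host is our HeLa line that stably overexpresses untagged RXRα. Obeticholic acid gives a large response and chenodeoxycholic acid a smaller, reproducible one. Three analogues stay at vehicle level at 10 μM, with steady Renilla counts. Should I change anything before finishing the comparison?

Keep your transfection as it is. Flat readings in this assay can mislead when overexpressed FXR has only the cell's endogenous RXR to pair with. Recruitment can then go undetected even though Gal4 provides the DNA binding. Your line already overexpresses RXRα, so the partner is supplied, and your weaker control shows that modest agonism is detectable. You have no reason to add an RXR plasmid.

Run a concentration series of each analogue alongside vehicle and both controls. Treat a day after transfection and read a day later. Divide firefly by Renilla in each well, then divide by the mean vehicle ratio. Repeat in independent transfections, and exclude concentrations that harm the cells. Include the usual empty VP16 control to show that any signal depends on FXR.

If the three analogues stay flat, deprioritize them. Report that they gave no detectable PGC-1α recruitment over the tested range in RXRα-overexpressing cells. Keep the claim specific to that coactivator unless you also test another, such as SRC1.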